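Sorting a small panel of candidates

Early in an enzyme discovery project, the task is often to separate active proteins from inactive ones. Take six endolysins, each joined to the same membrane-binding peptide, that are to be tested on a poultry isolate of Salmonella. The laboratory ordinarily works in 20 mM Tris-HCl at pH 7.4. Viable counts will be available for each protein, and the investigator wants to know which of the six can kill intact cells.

The two possible verdicts need different amounts of evidence. Any protein that kills repeatably in the house buffer is active. The rest require a broader test, for Tris at pH 7.4 can entirely mask killing that is evident in pH 7.4 HEPES or pH 8.0 Tris. The evidence for this is narrow, covering one fusion acting on one Enteritidis strain in suspension, but the cost of overlooking it is a discarded enzyme.

Assign each remaining protein eight tubes. Four contain enzyme at a uniform dose, such as 20 µM, in 20 mM Tris-HCl or 20 mM HEPES at pH 7.4 or 8.0. The other four are identical except that plain storage buffer replaces the enzyme. Use around a million washed CFU per millilitre and keep salt low. Enumerate survivors at the outset and after 3, 6 and 12 hours at 37°C.

Express killing as the difference in log10 counts within each pair, omitting pairs whose control loses viability. Verify apparent hits with fresh cultures. Reject, with the conditions stated, only those proteins that fail everywhere, and advance the others to formulation tests.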